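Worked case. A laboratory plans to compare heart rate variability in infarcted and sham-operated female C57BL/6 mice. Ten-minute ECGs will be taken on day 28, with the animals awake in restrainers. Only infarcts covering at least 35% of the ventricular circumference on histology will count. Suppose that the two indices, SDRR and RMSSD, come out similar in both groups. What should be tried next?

Insufficient injury is the natural suspect, but the histological threshold excludes small infarcts.

Consider instead the control value from which a reduction is being sought. Two groups can agree because neither is impaired, or because both are already about as low as the measure goes. Here the shams may be the problem. Restraint leaves C57BL/6 mice with little variability, probably through sympathetic predominance, so infarction can remove little more. Concluding that autonomic regulation was spared would be unsafe.

The next step is to find a background with a higher starting value in the same restrainers. C57BL/6 × 129 F1 hybrids can begin three to four times higher and decline by 60–80%. Because laboratories disagree, verify the baseline gap in unoperated mice. Then record before and ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg), which should erase the gap if it is autonomic. If both checks pass, repeat the experiment in hybrids, powered for a smaller decline, and ligate two females for every survivor needed.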